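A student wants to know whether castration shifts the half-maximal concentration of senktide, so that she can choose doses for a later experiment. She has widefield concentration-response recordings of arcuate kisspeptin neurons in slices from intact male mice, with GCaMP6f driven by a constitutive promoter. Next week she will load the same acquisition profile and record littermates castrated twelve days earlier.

**What could distort her estimate?** Castrated tissue can rest severalfold brighter and respond more strongly. Camera saturation could then create an early plateau, falsely lowering the half-maximal concentration.

**Doesn't the promoter ensure equal baselines?** No. Fluorescence also depends on calcium between events, and brightness can rise without evidently more protein or more frequent events. The cause and exact size remain uncertain.

**What should she do first?** She should pilot her highest concentration in both groups and inspect raw peaks. If they clip, she should reduce illumination, keep exposure and gain fixed, and record the power.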